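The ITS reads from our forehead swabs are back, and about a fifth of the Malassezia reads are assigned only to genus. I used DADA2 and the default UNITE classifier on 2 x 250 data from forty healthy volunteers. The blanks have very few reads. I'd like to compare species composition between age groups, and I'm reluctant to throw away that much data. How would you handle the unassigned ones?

Keep them, and identify the ASVs by hand. A handful probably account for most of that fifth, so rank them by abundance and BLAST the top twenty against NCBI, first restricted to type material, then more broadly.

The likeliest cause is patchy or inconsistently named references. A near full-length match at about 98 to 99% or better, well ahead of the next species, is a reasonable assignment. Add verified Malassezia sequences to UNITE and rerun assignTaxonomy with tryRC = TRUE.

If only part of a sequence aligns, look for primer read-through, which cutadapt will remove, or a chimera. Full-length but distant matches may be undescribed lineages. Place these in a tree with the type strains and analyse them as Malassezia sp. 1, sp. 2 and so on.

Keep whatever remains as an unclassified category in the denominator. Check whether its share varies with age, and run the comparison with and without it.

Also look at losses during filtering and merging, because Malassezia ITS amplicons can be too long for 2 x 250 with some primers, silently removing whole species. Avoid fixed-length truncation, and use forward reads alone if many pairs fail to merge.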